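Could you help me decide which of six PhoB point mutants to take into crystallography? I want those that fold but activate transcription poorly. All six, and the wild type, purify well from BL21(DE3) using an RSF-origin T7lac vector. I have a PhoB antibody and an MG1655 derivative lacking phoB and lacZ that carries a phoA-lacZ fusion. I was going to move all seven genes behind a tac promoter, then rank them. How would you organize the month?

Hold off on the seven subclones and transform your current plasmids into the fusion strain. Although it lacks T7 polymerase, a high-copy T7lac vector can supply a scarce regulator above its native level, in amounts that follow IPTG. That could save you a week. Support for this is limited, so let a pilot blot decide.

1. Grow cultures in your assay medium with 0, 3, 5, 10, 15, 100 and 1000 µM IPTG.
2. Collect them at one fixed density and blot for PhoB, normalizing to total protein.
3. Pick a dose for each mutant that matches the wild-type amount. This matters most, because a scarce mutant can look like a poor activator, however well it purifies.
4. Measure β-galactosidase at those doses, each with an empty-vector control. Uninduced cells may already contain PhoB.
5. Shortlist mutants that remain weak at matched abundance, and check their folding with purified protein.

Where levels cannot be matched, rank only mutants of similar abundance. Move to tac if PhoB is undetectable or ignores IPTG.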